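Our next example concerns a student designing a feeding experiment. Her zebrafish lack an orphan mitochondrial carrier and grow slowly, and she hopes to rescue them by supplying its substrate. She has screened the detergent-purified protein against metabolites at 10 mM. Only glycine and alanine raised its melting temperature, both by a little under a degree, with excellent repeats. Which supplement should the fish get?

She cannot choose yet. At 10 mM, those amino acids can add half a degree to a degree to carriers that transport neither. Good repeats, similar chemistry and negatives elsewhere don't establish recognition. She should test both at 10 and 50 mM on her protein and on the phosphate, ADP/ATP and oxoglutarate carriers, under matched conditions, subtracting each protein's own baseline. Evidence for the effect is limited, and this checks it directly. Shared shifts send her back to a broader screen. A selective shift earns a transport assay, and then she can plan diets.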